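A hasty observer might take the blistered membranes of BeHAPe cells, a human line used for electrical recording, for their normal appearance. In fact, pipetting and even fresh medium promote the blisters, probably because an unintended mutation makes the line fragile.

Likewise, a cotton promoter tested by bacterial gene delivery may seem naturally active when it is answering the infection. Milder bacterial strains provoke less wound-responsive transcription, but still provoke some. The mechanisms differ, but in both cases seemingly gentle preparation changes the specimen.

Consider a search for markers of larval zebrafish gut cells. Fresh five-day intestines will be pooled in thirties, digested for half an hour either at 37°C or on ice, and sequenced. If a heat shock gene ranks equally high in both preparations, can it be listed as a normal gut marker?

Both samples are handled alive, so both can react. Ice, like fresh medium or the milder strain, only appears neutral. A shared reaction would overstate native expression and put a false marker on the list.

Here the gentler option is known to leave a response: larval cells on ice transcribe heat shock genes and an additional cold-specific group. The marker therefore remains unconfirmed until new synthesis is measured. Digest with 10 mM 4-thiouridine, alkylate the RNA with iodoacetamide, and count T-to-C conversions against an unlabeled sample. Also label intact larvae for 30 minutes and homogenize them. Strong labeling confined to the digests identifies induction by the procedure.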